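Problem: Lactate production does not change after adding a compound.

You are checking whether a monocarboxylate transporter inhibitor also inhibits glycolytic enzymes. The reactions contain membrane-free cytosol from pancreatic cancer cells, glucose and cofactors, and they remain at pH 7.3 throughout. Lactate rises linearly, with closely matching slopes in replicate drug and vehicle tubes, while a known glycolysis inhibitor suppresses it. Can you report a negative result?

Report that the compound does not detectably slow glycolysis in this extract at the concentration tested. Fit lactate against time, divide the treated slope by the vehicle slope, and give that ratio with its confidence interval alongside the positive control.

Unchanged output is harder to interpret when lactate must cross a membrane. In intact cells, partial transporter inhibition raises internal lactate, which can drive efflux back toward normal. A slight fall in intracellular pH can also slow glycolysis and imitate an export bottleneck. Those experiments require you to compare sustained flux with measured permeability while following intracellular pH.

Your reactions contain no membranes, and their pH is constant. Lactate is sampled in the compartment where it forms, so there is no export step to compensate and no permeability to measure. The ordinary slope comparison answers your question.

If you later move to whole cells, check their response separately, because findings vary between labs. Pancreatic lines can largely compensate, whereas output can remain depressed in breast cancer and osteosarcoma lines.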